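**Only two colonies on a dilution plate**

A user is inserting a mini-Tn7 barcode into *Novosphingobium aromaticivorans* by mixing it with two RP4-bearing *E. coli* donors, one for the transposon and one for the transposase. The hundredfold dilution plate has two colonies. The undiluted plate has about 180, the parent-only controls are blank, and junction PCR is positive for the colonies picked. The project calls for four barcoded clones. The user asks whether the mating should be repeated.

Keep this mating. Three-strain Tn7 crosses can give poor or variable recovery in Alphaproteobacteria, and sometimes none in wild-type *Rhodobacter sphaeroides*. A real shortage calls for an additional RP4 helper strain and, in *Rhodobacter*, transposase expressed beforehand in the recipient.

Your undiluted plate already holds far more integrants than you need, and two colonies is what a hundredfold dilution should give. Neither change is needed. Streak four colonies from the undiluted plate on selective medium, confirm the junction and barcode in each purified clone, and freeze them.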